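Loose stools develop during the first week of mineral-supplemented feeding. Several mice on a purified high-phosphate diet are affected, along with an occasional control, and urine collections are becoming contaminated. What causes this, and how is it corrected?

The likeliest cause is osmotic diarrhoea. Unabsorbed phosphate salts hold water in the bowel, just as phosphate laxatives do. The occasional affected control suggests a smaller contribution from something both groups share.

1. The salt load may be too high or too sudden. Step up over five to seven days by blending with control diet, and time the experiment from the full dose. If looseness persists, reduce phosphorus to about 1.0 to 1.2%. Replacing some sodium or potassium phosphate with calcium phosphate also helps, but changes calcium intake and phosphate availability.
2. The base diet may contribute. An abrupt move from chow removes fermentable fibre and disturbs the gut flora, so allow seven to ten days on purified control first, with about 5% cellulose. Check whether salts added to match sodium or potassium are affecting controls.
3. The mix may be wrong. Check the calculations, hydrate forms and magnesium content, and assay several portions for phosphorus, since uneven mixing gives some cages an overdose.
4. Metabolic cages may be causing stress. Habituate the mice with short sessions, keep them warm, and limit collections to 24 hours or less.

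To separate these, return a few affected mice to control diet in their home cages, leaving a few mildly affected ones on high phosphate, also in home cages. Recovery within two or three days only on control diet implicates the supplement, while recovery in both suggests cage stress. If neither improves, or cases cluster by cage regardless of diet, ask the vet to check for infection. Weigh daily, keep water freely available, and call promptly for blood, hunching, dehydration or weight loss approaching 10%.

Discard contaminated urine, because faecal phosphate dissolves into it and spinning won't remove it. Until stools firm up, collect spot urine on clean plastic film at a fixed time and report phosphate relative to creatinine. Postpone formal balance measurements, as diarrhoea itself alters mineral and acid-base handling.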